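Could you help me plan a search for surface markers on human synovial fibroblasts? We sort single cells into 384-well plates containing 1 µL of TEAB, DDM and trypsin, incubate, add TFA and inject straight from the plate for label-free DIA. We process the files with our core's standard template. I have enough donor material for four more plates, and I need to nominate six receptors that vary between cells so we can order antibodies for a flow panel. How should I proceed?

Change the digest before spending those cells. The extracellular domains of many receptors are rich in disulfides. Your mix has no reductant, so their cysteine peptides will largely go unidentified, leaving good candidates poorly measured. Conventional reduction and alkylation would add handling and side reactions. DTT alone keeps the thiols reduced until your TFA takes over protecting them.

Treat these amounts as starting values.

1. Make fresh mix with 1 mM DTT, 100 mM TEAB at pH 8.5, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% DDM. DTT is the main change. Lys-C reduces missed cleavages, and low DDM limits buildup in the LC.
2. Sort into 1 µL per well and hold at 50 °C for two hours without evaporation. Automate this if you can.
3. Promptly add 3 µL of 0.5% TFA to reach about pH 2. Keep the plate cold and inject soon, as long-term stability is uncertain. Any later return to neutral or basic pH would require alkylation.
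4. Remove fixed carbamidomethylation from the core's template. Otherwise, the recovered peptides will remain invisible.
5. Use your first plate to verify the benefit, since reports from different labs disagree. Run size-matched cells with 0, 0.5, 1 and 2 mM DTT in random order. Search without match-between-runs or multi-cell references, which can blur differences.
6. Adopt the lowest dose at which cysteine precursors level off without fewer total identifications or more missed cleavages. A protein gain of 5–10% would be a reasonable outcome. If cysteine peptides fade along the queue, check pH and waiting time.
7. Prepare the remaining plates with that one recipe. Rank receptors by variation after accounting for cell size and plate, and buy antibodies for six whose variation is supported by several agreeing peptides.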